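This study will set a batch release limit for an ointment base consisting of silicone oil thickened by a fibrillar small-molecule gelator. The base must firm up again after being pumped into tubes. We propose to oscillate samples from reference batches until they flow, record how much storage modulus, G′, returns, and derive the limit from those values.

Test every reference batch at a severe strain representing pumping as well as at 100%, using fresh samples and identical timings. If the pumping strain is unknown, 700% may serve. Flow alone does not establish severity: a gel of this type can heal almost completely from 100% while recovering roughly a tenth of its measured G′ after sustained 700% strain.

Tabulate 100 × recovered G′ / initial G′ for both conditions. Confirm any large shortfall on roughened plates with the edge intact. Then set a release limit for each strain, specifying the shear and rest times.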